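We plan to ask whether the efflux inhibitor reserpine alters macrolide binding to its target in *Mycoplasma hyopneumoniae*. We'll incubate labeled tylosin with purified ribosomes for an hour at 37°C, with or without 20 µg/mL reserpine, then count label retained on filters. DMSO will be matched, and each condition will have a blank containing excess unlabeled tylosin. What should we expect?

Label sticking to filters is the common concern, and your blanks account for it. The dose catches my eye because a strong treatment can disable the cells behind a measurement and look selective. Removing inhibition from mouse neurons, for instance, can kill them, so that a lesion passes for changed signalling. In this mycoplasma, 20 µg/mL reserpine inhibits growth and can imitate efflux blockade, which is why susceptibility tests start at 5.

That artifact requires growing cells, however, and your tubes contain only isolated ribosomes. With no pumping across a membrane either, expect similar binding in both conditions unless reserpine interferes directly. Keep 20 µg/mL, subtract the blanks, and compare specific binding as planned.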